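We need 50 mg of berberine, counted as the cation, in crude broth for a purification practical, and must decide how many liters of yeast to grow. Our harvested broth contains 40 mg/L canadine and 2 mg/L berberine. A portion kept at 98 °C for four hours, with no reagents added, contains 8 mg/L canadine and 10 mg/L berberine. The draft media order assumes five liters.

Volume equals 50 mg divided by the final titer, so everything depends on that titer being final. Canadine disappears at the first step of a four-electron oxidation, probably leaving intermediates that form berberine slowly. Consequently, 36 hours can produce about four times as much new berberine as four hours.

Heat replicates under the intended batch conditions, sampling every 12 hours until berberine levels off within error at P mg/L. Then order 50/P liters. Measure P yourself, because net yield, (P − 2)/(0.99 × 40), can range from roughly a third to 80%.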